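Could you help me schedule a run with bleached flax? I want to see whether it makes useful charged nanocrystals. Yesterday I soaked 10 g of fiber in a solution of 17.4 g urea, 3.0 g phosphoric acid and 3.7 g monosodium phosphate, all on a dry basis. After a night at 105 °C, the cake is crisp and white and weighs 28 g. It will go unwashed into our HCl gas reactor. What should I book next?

Most people would book the reactor for today, since the cake is dry. Book the oven instead. Incompletely cured material blackens almost instantly in HCl gas at room temperature, and washing will not restore it. Leftover urea or its breakdown products appear responsible.

Your dry ingredients totaled 34.1 g. Subtracting the urea leaves 16.7 g, so you should finish a little above that, allowing for retained ammonia. At 28 g, you are far short.

Keep heating at 105 °C with ventilation, and plot the mass several times daily. Continue past the straight decline until the curve nearly flattens, probably after two to three days in total. Slight surface browning is acceptable, but stop at the plateau, because further heating acidifies and browns the fiber.

Blend the cake and let it regain about 6% moisture. These timings come from one cotton formulation, so expose a pinch of your flax first. If it blackens, cure the rest longer. Otherwise, hydrolyze at about 1.1 bar for four hours, flush, neutralize to pH 6.5, wash and microfluidize.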